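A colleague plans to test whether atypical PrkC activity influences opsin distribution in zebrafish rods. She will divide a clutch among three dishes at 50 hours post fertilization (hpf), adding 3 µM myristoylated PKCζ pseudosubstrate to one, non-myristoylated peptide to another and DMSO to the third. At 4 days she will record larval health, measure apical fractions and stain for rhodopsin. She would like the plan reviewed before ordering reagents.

The point worth examining is the start time, only about two hours before photoreceptors begin to differentiate. Had she been releasing a caged prkci or pard3 morpholino, I would have asked for UV at about 30 hpf and a protein stain to support any negative finding. Those reagents give little phenotype when released from roughly 42 hpf, as far as the limited evidence goes.

Her reagent, however, acts on the enzyme already in the cell, and it is effective on exactly this schedule. She can expect apical fractions roughly two fifths below control values. An earlier start could ruin the experiment, since embryos treated at 24 or 36 hpf die within hours.

The plan already contains the necessary check. Healthy larvae with smaller apical domains than those in both comparison dishes will show that the treatment is working, whether or not rhodopsin moves. She has no need to demonstrate protein depletion, because inhibition does not depend on it. She should order the reagents and proceed as written.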